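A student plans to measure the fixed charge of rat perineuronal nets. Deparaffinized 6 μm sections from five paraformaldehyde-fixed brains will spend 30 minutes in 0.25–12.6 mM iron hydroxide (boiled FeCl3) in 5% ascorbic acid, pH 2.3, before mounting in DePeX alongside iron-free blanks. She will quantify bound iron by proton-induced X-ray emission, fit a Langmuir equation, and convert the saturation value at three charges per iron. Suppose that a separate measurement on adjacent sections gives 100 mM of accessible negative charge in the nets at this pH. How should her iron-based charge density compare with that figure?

Her figure should come out above 100 mM, because each bound iron will neutralise fewer than three charges. Provided the sites saturate and the iron stays in place during mounting, a rough expectation is 150 mM, or more if colloidal particles survive.

X-ray emission counts iron atoms regardless of their chemical form, so multiplying by three is valid only if each binds as Fe3+ and balances three tissue charges. Boiling FeCl3 instead produces hydrolysed clusters and particles, in which hydroxide and oxide already balance most of the iron's charge. These deposit many iron atoms for each negative site they occupy.

The ascorbic acid changes the probe again. A 5% solution is about 280 mM, more than twenty times her highest iron concentration, and at pH 2.3 it will tend to dissolve the hydroxide and reduce the iron to Fe2+. If reduction is complete, 100 mM of negative charge binds about 50 mM iron, which she would report as 150 mM. Any remaining clusters would push the estimate higher, potentially severalfold.

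A good Langmuir fit would not reveal the error, since the plateau says nothing about charge per atom, and the blanks only correct for background iron. To obtain an absolute density, she should calibrate the same staining solution against a material of known charge at pH 2.3, or use a stable cation of defined charge, such as hexaamminecobalt(III).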